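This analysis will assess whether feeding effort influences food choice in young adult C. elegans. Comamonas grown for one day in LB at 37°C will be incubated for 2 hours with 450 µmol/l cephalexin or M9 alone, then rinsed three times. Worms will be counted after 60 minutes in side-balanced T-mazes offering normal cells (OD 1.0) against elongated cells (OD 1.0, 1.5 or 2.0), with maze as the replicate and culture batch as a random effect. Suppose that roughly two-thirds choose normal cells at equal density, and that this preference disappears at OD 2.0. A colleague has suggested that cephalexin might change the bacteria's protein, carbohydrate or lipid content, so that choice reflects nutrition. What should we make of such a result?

We will estimate the log odds of choosing normal cells at each density of elongated cells, with confidence intervals that account for variation among mazes and batches. A two-thirds preference at equal density corresponds to odds of about two to one. An even split at OD 2.0 would place the indifference point at roughly twice the density, and OD 1.5 should give an intermediate preference.

Extra food could compensate for either harder eating or poorer nutrition, so the density series alone does not answer our colleague's suggestion. The question is whether a nutritional difference could be large enough. To explain the result by nutrient content, elongated cells would have to supply roughly half as much per unit of OD, or lose something to which the worms are unusually sensitive.

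Neither is likely here. Both preparations come from the same one-day culture and differ only in a two-hour exposure to a drug that blocks septum formation, without directly targeting protein, lipid or storage carbohydrate synthesis. A filament is essentially the same cell material left undivided. Protein makes up roughly half of bacterial dry mass, and there is no evident route to losing much of it under these conditions. Matching by OD approximately matches biomass despite the lower cell count, and rinsing removes residual drug. Modest shifts in composition are possible, but would fall well short of a twofold difference. Cell length, in contrast, changes markedly and directly affects how readily the pharynx takes in food.

We will therefore read this result as evidence that feeding effort influences food choice. Worms discount the elongated bacteria, and need roughly twice the density to find them as acceptable as normal cells.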